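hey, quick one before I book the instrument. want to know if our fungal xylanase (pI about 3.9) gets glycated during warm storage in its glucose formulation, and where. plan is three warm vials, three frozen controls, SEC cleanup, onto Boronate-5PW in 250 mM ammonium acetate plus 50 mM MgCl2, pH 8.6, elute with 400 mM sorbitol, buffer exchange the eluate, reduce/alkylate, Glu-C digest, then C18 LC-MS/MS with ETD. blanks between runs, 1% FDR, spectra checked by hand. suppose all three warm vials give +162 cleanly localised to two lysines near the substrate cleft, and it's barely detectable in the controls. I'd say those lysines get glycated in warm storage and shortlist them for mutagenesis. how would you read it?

A +162 shift only tells you that a hexose is present, and a fungal enzyme may already carry mannose. However, those sugars sit on serine, threonine or asparagine-linked glycans, and they should be equally present in the frozen vials. ETD generally preserves the attachment, so clean localisation to lysine, together with dependence on warm storage, makes native glycosylation an unlikely explanation.

Could the adduct form during preparation? Alkaline conditions favour glycation, but SEC removes the glucose before the pH 8.6 step, and sorbitol is not a reducing sugar. The controls also go through the same handling. Digestion bias would be a concern with trypsin, because glycation blocks cleavage at lysine, but Glu-C largely avoids that problem.

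The column deserves a look because your protein will be strongly negative at pH 8.6 and could be repelled by the boronate. Your ammonium acetate and magnesium should screen that repulsion. Native glycans might also pull unglycated enzyme into the eluate, but that would not create a lysine adduct. For capture to explain your result, the same glycated species would have to bind from all three warm vials yet escape from the frozen ones, which seems unlikely after identical cleanup.

Analysing only the eluate does limit what you can say. You discard the unbound protein, so you cannot tell what fraction of the enzyme is modified, and other sites could be missed through poor capture, peptide coverage or loss of aggregates at SEC. Nor does proximity to the cleft establish an effect on activity. Your claim depends on none of those things, though, and mutagenesis is a sensible way to test whether the sites matter.

I would read it as you do: those two lysines very likely become glycated during warm storage and belong on the shortlist. The risk of an artefact looks low, so book the instrument and go ahead as planned.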